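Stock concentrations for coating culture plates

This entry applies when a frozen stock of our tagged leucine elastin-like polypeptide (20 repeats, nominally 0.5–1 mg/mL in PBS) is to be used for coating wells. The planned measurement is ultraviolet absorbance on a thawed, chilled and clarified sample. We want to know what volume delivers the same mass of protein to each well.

Sonicate the thawed stock on ice for 30 minutes before clarifying or reading it. Once heated, a tagged leucine polypeptide of this length can stay precipitated through brief cooling to 5 °C, although much longer ones redissolve.

1. Thaw on ice. Assembly begins around 15–20 °C, so the bench counts as warm.
2. Use an ice-filled bath for the sonication, because heating brings the precipitate back.
3. Save a little whole sample, spin the rest cold, and keep the pellet. Undissolved protein ends up there, leaving the supernatant weaker than the stock.
4. Compare whole sample, supernatant and pellet on a gel for each new batch. Findings vary from lab to lab, and this shows how ours behaves.
5. Read the supernatant cold against PBS. Suspended particles scatter light and inflate absorbance, so look for a raised baseline at 320–350 nm.

If the pellet holds much protein, sonicate and check again. Once the protein is in the supernatant and the baseline is flat, calculate coating volumes from that reading and dispense from the same tube.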